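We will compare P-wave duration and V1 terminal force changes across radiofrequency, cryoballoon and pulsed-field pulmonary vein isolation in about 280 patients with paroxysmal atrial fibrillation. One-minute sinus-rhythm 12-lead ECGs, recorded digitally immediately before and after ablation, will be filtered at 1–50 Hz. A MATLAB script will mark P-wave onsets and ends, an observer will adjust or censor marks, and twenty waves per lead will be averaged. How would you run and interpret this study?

My first question is whether these recordings resemble those the measurements were developed on: resting sinus-rhythm ECGs with a flat baseline, fixed electrodes and a discernible P-wave end. Paroxysmal patients in sinus rhythm largely qualify, although isolation can alter the terminal wave by removing pulmonary vein sleeve activation. That is part of the effect I want to measure.

Could inconsistent marking swamp it? A rough 10 ms random error per beat falls to about 2 ms over twenty beats. Even a persistent 5–10 ms error per recording adds only about 1 ms of uncertainty to the mean change in 90 patients. Terminal force is noisier, but also benefits from averaging. Marking would need a systematic bias to mislead, which fixed rules and concealed timing make unlikely.

I also wonder about the 1 Hz cutoff, which lies near the heart rate and can distort the baseline. Pairing cancels much of this, but thermal ablation tends to raise heart rate more than pulsed-field ablation. I would use zero-phase filtering and check terminal force at 0.05 Hz, expecting absolute values to move more than the comparison.

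I would run the study as planned, leaving electrodes in place and recording under comparable sedation. I would calculate terminal force as V1 negative-phase depth times duration, then compare post-ablation values between modalities, adjusting for baseline, atrial size, drugs and additional lesions, with heart rate as a sensitivity analysis. Differences would describe acute changes in atrial activation, without establishing lesion durability or clinical superiority.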